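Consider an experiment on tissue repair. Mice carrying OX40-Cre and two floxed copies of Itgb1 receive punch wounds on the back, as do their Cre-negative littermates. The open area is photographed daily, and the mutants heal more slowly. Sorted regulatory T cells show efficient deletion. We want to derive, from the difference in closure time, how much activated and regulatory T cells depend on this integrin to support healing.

The decisive step is to move the mutant immune system into a Cre-negative host. The reason follows from where deletion occurs.

Cre leaves a permanent change in any cell that expresses it and in that cell's descendants. With the OX40 knock-in, these include much of the healthy epidermis and hair follicles. Write closure time as

Y = B + tT + kK + tkI.

Here B is the baseline, T and K are the effects of deletion in T cells and keratinocytes, and I is their interaction. The indicators t and k equal one when the respective compartment is mutant, and zero otherwise.

Intact mutants have t = k = 1, while littermates have t = k = 0. Their difference is T + K + I, and no number of replicates can isolate T. Marrow replaces blood cells but not keratinocytes, so transplantation lets us set the indicators separately.

1. Breed donors with one maternal Cre copy, avoiding frequent male germline recombination, and include a Rosa26 reporter. Confirm suspected inherited deletion in B cells and Cre-negative littermates, since epidermis can give ear biopsies a deleted band.
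2. Inspect reporter expression in unwounded skin. OX40 staining cannot reveal past recombination.
3. Measure Itgb1 deletion in sorted keratinocytes and T cells. The epidermal evidence rests on reporter imaging and one floxed gene, and alleles differ. If keratinocytes are spared, k = 0 and intact mice may suffice.
4. Give irradiated, congenic, Cre-negative hosts Cre-positive marrow carrying either floxed or wild-type Itgb1. Wait eight to twelve weeks, confirm chimerism, and wound them. The difference estimates T.
5. Use Rag-deficient hosts if surviving host T cells could hide that difference. To exclude other marrow lineages, transfer purified T cells, in large numbers to limit lymphopenia-driven activation.
6. Give wild-type marrow to mutant and control hosts to estimate K.

A delay caused by T cell deletion should follow the donor. One that follows the host implicates the skin.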